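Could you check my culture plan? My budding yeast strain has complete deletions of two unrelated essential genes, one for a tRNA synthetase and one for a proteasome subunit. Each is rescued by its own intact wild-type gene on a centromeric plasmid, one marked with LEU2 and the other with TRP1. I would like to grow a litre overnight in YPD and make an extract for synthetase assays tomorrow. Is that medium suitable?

Go ahead with YPD and harvest in logarithmic phase. Selection for both markers at every stage matters when two plasmids carry overlapping pieces of one essential gene. Recombination can then rebuild the whole gene, making one plasmid dispensable and letting faster cells take over. Your plasmids carry two unrelated genes that are already intact, so there is no split gene to rebuild. A cell that loses either plasmid loses an essential function and soon stops dividing. Viability therefore maintains both genes, and you can prepare the extract as usual.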